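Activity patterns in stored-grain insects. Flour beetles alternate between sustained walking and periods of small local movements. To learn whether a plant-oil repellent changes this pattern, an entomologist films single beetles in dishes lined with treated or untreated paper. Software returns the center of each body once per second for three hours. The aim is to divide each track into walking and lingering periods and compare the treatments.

A stumble or a centroid jump can produce a frame that fits neither behavior. In a Gaussian hidden Markov model, that frame may nevertheless favor one state enough to invent a bout, and taking logarithms does not reliably prevent this.

Use Student's t emissions, proportional to (1+q/5)^(−(5+d)/2). Here d counts the continuous features, and q is the squared Mahalanobis distance from the state mean, using 3/5 of the covariance as the scale matrix. Share that covariance between states and fix the switching probability at Δt/τ, trying τ = 300 s for rapid changes. Iterate to convergence before freeing both for one final pass.

For features, take speed and acceleration as asinh(value/noise), measuring noise on an immobilized beetle. Heading is unreliable at low speed, so add a yes-or-no reversal term for v₁·v₂ < 0, and compute acceleration on those frames as |v₂+v₁|/Δt.

These features come from nematode work, so check the labels against beetle video. Confirm that shuffling frames largely abolishes switching, and vary τ. Pauses lasting only a frame or two need another method.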